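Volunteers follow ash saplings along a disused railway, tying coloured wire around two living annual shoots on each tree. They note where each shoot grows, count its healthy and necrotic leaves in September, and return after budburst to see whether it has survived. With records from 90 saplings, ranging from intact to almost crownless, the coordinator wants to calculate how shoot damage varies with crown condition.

These records come from shoots alive at tagging, so crownless trees often contribute vigorous collar sprouts, which can suffer surprisingly little necrosis or death. With sprout fraction f, average damage equals (1 − f) × ordinary damage + f × sprout damage. As crowns worsen, f rises, and the sickest trees can appear healthy. Therefore compare crown classes using ordinary shoots, and report shoots with more than 20 leaves separately. Evidence for this pattern is limited, so test the cutoff by graphing both outcomes against leaf count and origin.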